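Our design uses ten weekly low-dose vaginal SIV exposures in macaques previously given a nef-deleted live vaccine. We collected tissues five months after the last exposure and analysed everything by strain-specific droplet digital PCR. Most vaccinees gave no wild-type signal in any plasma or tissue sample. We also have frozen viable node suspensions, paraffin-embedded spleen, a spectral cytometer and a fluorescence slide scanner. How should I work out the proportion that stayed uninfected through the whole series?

Search the PCR-negative animals for signs of past Nef expression before calculating anything. Any exposure could have started an infection that was later contained, and even digital PCR counts only templates present in the sample.

On the cytometer, measure IFN-γ, TNF-α and IL-2 in CD4 and CD8 node cells after about 14 hours with peptides, costimulation and a secretion inhibitor. Use Nef 15-mers overlapping by 11 at 5 µg/ml, strictly limited to regions your vaccine cannot encode. Subtract the unstimulated percentage and provisionally accept values above 0.01%, setting a higher bar if controls or low counts require it.

On the scanner, read coded spleen slides stained specifically for wild-type Nef, with uninfected, vaccine-only and challenge-only references.

Give separate proportions for overt infection, probable controlled or cleared infection (reproducible traces alone), and no evidence of infection, listing unresolved animals as indeterminate. Support for these markers is limited, so test unexposed vaccinees in both assays. A trace does not demonstrate continuing replication, and its absence cannot prove that an animal was never infected.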